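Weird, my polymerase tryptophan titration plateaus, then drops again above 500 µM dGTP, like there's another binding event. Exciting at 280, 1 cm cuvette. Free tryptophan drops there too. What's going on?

That's almost certainly the inner filter effect, given that free tryptophan does it too. At 500 µM, dGTP has an A280 of roughly 4 over 1 cm, so it absorbs most of your excitation light.

Excite at 300 nm with a narrow slit and use a 3 mm cuvette if you have one. Repeat the free tryptophan titration identically, and divide your protein signal by the control's fractional signal at each point, which also corrects for dilution. Aim for an absorbance below about 0.3 over the actual path.

Recheck the first phase too, because even 50 µM dGTP absorbs enough at 280 nm to distort your Kd. If it survives correction, fit one site. If it vanishes, try 2-aminopurine DNA with a chain-terminated primer, exciting at 315 nm.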